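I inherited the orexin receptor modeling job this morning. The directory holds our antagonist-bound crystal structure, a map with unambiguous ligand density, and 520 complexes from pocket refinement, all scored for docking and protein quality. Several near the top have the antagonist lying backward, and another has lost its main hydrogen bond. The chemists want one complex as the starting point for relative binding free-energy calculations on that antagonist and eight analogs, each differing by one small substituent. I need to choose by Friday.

My instinct is to filter on the crystal pose, so I should consider whether that would throw away anything useful. It could if I were choosing an empty pocket for a virtual screen. There, a backward ligand can leave a shape that welcomes other chemical families, and I would benchmark a spread of binding patterns before rejecting any.

These calculations, though, keep the antagonist in place and transform it into close analogs. Its coordinates feed directly into every result, and the simulations are unlikely to turn a backward molecule around. The density already tells me which way it lies. The ordinary filter is therefore what I need.

1. I will superpose all 520 complexes on the crystal using the backbone atoms around the site.

2. I will compute ligand RMSD in that frame, as the square root of the mean squared displacement of corresponding heavy atoms, allowing for symmetry-equivalent atoms.

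3. I will keep complexes within about 1 Å that retain the observed contacts. The backward poses and the one missing its hydrogen bond go out, whatever their scores.

4. I will rank the survivors on docking score and protein quality, then inspect the leaders for clashes, ligand strain and side chains that contradict the map. If none is as convincing as the prepared crystal, I will use the crystal.

5. I will assign protonation states, restore well-supported waters, and build the eight analogs on the shared core, checking that each substituent has room.

6. I will equilibrate the parent complex in a membrane and make sure its pose and contacts hold. If they drift, I will revisit protonation and ligand parameters before going further.

On Friday I will hand over that complex, the aligned analogs and a record of the selection criteria.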